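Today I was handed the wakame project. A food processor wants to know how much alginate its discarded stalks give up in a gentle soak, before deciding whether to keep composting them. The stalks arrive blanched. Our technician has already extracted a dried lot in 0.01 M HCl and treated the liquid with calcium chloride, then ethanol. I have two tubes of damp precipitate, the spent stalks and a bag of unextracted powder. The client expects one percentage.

I should base that percentage on the uronic acids I measure in the tubes. Simply drying and weighing the calcium solid is tempting, but a weak acid soak favours fucoidan, with most alginate probably remaining calcium-bound in the walls. I would get a pellet anyway, possibly richer in fucose than in mannuronic acid. Calling it alginate could put me out severalfold, even by an order of magnitude. Nor can I skip the ethanol tube, since calcium sometimes leaves alginate in solution.

First I need four dry masses: the powder that went in, the spent stalks, and each precipitate after washing. I must say that my basis is blanched stalk.

Then I will digest some of each, with an hour in 72% sulfuric acid at 30 °C and another at 121 °C after dilution to 4%. Uronic acids suffer in this treatment, so a reference alginate goes through with them to give me recoveries.

On the anion-exchange system I want both mannuronic and guluronic acids for alginate, plus fucose for fucoidan and glucose for laminarin. Some stalk glucose will be from cellulose. I will also ash a portion, as finding little fucose would not prove purity.

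My alginate fraction will be 0.907 × the sum of the two recovery-corrected uronic acid mass fractions. The client's percentage is then 100 × pellet mass × that fraction ÷ dry stalk mass. I will repeat the calculation for the ethanol solid and label both tubes by what they contain.

As a check, the release of each sugar equals its fraction in the powder times the powder mass, less its fraction in the spent stalks times their mass. My tubes cannot jointly hold more. Subtracting percentages would miss the weight the stalks lost.

The evidence for a tenfold error is slim, and salts or analytical losses may exaggerate it, so only my own analysis can settle this lot. Any interim figure goes out as "CaCl₂-precipitated solids, alginate content undetermined".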